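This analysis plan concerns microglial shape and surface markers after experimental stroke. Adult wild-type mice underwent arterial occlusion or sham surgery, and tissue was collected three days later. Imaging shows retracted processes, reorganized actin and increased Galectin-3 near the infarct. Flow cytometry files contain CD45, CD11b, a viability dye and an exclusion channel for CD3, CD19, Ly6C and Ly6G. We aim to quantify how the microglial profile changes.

We will use conventional gating. Reactive microglia can stay CD45-low and partly lose CD11b after developmental Arp2/3 loss, but these animals are wild type and were injured as adults, so that concern does not apply.

Among live, single, exclusion-negative cells, we will select CD11b-positive events with low to intermediate CD45, allowing for the CD45 rise common after injury. We will compare each marker's per-mouse median between stroke and sham groups. CD45-high cells will be reported separately, recognizing that infiltrating macrophages can overlap with reactive microglia.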